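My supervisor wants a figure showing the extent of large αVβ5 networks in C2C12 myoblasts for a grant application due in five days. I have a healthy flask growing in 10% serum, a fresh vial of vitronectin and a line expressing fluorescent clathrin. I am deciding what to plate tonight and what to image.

Vitronectin is tempting because αVβ5 binds it, but I cannot wait roughly ten days for large networks. I will neutralize cold collagen I, spread it thinly, let fibrils form for 30 minutes at 37 °C, and fix the cells two to three days after seeding in serum. Only representative images support this shortcut, so I will plate vitronectin alongside as a check.

Fluorescent clathrin would show just scattered patches of each network. I will define the extent by staining αV and stonin1 together, and give clathrin plaques their own measurement.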